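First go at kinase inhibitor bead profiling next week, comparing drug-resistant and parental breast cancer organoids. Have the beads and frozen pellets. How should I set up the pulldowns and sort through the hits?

I'd compare at least three independent cultures per line by label-free MS, after one pilot on spare parental material to check yield and kinase coverage.

1. Check how the pellets were harvested. Residual Matrigel inflates protein measurements, and drug left in the resistant cultures can block its targets from binding. Ideally, include drug-withdrawn resistant and briefly treated parental samples.
2. Lyse on ice in 50 mM HEPES pH 7.5, 150 mM NaCl, 0.5% Triton X-100 and 1 mM EDTA, with protease and phosphatase inhibitors. Clear at 16,000 g or more for 15 minutes.
3. Match the inputs, aiming for 1 mg at 1 to 2 mg/mL. If material is scarce, scale everything down to 300 to 500 µg. Save 20 to 50 µg for total proteomics.
4. Rotate with 10 to 20 µL of settled beads for an hour at 4 °C, processing both lines together. Include blocked blank beads and a pooled lysate competed with the free bead ligands, at around 10 µM each.
5. Wash three times in lysis buffer and three times without detergent. Washing with 1 M NaCl gives cleaner kinase data, while 150 mM preserves more partners.
6. Reduce, alkylate and digest on the beads with trypsin, then desalt and run in random order, using DIA if available.
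7. Check replicate clustering and coverage, where roughly 150 to 250 kinases is a reasonable hope. Require two unique peptides, normalise, and test with limma, starting at twofold change and 5% FDR. List proteins detected in only one line separately.
8. Sort hits into kinases, other plausible direct binders such as nucleotide-binding enzymes, known partners such as cyclins, and uncompeted background. Partners are competed along with their kinase, so competition alone doesn't prove direct binding. If BRD2, BRD3 and BRD4 are enriched together, list them as putative direct binders even with BRD4's partner CDK9 present, since some kinase inhibitors also bind bromodomains. To check, see whether the BET bromodomain inhibitor JQ1 displaces them.

Compare the hits with the total proteome, because increased capture often means higher expression and doesn't establish activation. Then prioritise kinases that share a pathway, confirm them by phospho-blot, and test whether inhibition or knockdown restores drug sensitivity.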